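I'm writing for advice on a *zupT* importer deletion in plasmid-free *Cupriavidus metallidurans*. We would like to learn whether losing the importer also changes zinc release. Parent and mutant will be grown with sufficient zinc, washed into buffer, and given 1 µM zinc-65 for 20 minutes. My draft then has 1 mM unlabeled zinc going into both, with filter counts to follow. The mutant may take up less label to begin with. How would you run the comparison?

The usual approach is to swamp both strains with 1 mM zinc and assume that the chase only dilutes the outside tracer. The flaw is that it also loads the cells with metal. Your zinc-replete parent in buffer will have roughly 40% slower initial net efflux at 1 mM than at 0.1 mM, so you would be judging the mutant against a slowed reference.

Chase the parent with 0.1 mM. Keep your pulse, take a time-zero sample, and follow the counts for 20 minutes. Divide each strain's counts by its own time-zero value to allow for unequal loading.

The deletion may not respond to dose as its parent does, so split one labeled mutant batch between 1 and 0.1 mM and compare the fractions retained. If the stronger chase consistently leaves more, that supports trying 0.1 mM first for the mutant too.

Tracer uptake is not expected to stop at 0.1 mM, so a difference between strains need not be a difference in export. Compare them at a matched dose, beginning with 0.1 mM, and state your finding in terms of net zinc release at that dose.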